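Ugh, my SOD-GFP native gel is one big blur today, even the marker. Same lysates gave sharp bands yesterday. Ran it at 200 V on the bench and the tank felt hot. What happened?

The gel almost certainly overheated. At 200 V without cooling, heat speeds diffusion, makes migration uneven and can unfold proteins. The blurred marker and yesterday's sharp bands both point to the run, so your lysates are probably fine.

Rerun on a new gel with fresh, prechilled 1× buffer at about 100 V in the cold room, allowing two to three hours. On the bench, stand the tank in ice water. Either way, fill the outer chamber to its maximum mark so that it draws heat away from the plates.

If yesterday's run was also at 200 V, or the cold run still blurs, check these in order:

1. The running buffer may be wrong. Overconcentrated buffer, or Tris-glycine adjusted with acid, draws extra current and runs hot. For the standard native system, remake it at 25 mM Tris and 192 mM glycine, with no SDS or pH adjustment. A starting current well above normal for the same voltage and number of gels is the giveaway.
2. The inner chamber may be leaking. A falling level gives uneven current and poor cooling. Fill it first, watch for a few minutes, and reseat the gel if it drops.
3. The gel may be old or poorly polymerized. Suspect this if the current is normal and the tank stays cool, especially with soft or ragged wells. Recast with fresh APS or try a precast native gel.

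Don't quantify today's gel, since heat may have affected GFP fluorescence and SOD activity differently. Keep the lysates on ice if you're rerunning today, and if they're scarce, test the setup with marker alone for 20 minutes. Check the GFP scan before starting the activity stain, so you only spend that time on a sharp gel.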